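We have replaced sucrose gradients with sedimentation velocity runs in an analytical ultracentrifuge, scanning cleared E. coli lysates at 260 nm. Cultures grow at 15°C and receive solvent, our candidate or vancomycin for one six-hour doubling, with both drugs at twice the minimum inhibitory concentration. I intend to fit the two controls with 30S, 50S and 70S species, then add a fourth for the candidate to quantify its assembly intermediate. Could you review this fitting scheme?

Six cold hours with a cell-wall antibiotic may give that control a fourth species too. Vancomycin can generate material around 40S under these conditions, perhaps through lysis, although support for this is limited. A three-species fit would force it into neighboring components or the residuals. Your centrifuge also cannot tell a precursor from a damaged particle that sediments equally fast.

Fit every lysate with a continuous c(s) distribution and inspect the region between the subunits. Repeat with harvests at five minutes and one hour, adding a tetracycline culture to show the effects of blocked translation. Follow culture density and RNA in the medium. If cells lyse or vancomycin gives an extra species, quantify from earlier harvests.

Absorbance may miss newly made particles, so dose parallel cultures with drug and [14C]-uridine together and collect preparative gradient fractions. Look for prompt labeling, unprocessed 5′ rRNA ends and bound assembly factors. Then wash, add a 1000-fold excess of unlabeled uridine and follow for three hours beside a solvent chase. Report an intermediate when those signs agree and its label reaches mature ribosomes.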